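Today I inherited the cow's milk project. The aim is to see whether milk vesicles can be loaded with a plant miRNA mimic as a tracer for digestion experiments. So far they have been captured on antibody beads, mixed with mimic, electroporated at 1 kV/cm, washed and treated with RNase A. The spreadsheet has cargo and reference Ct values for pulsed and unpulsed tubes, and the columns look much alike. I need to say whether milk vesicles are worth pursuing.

Each cargo reading arises from two pools: mimic that entered vesicles, L, and mimic left outside, B, much of it clinging to beads despite the RNase. My comparison is roughly (L + B)/B. A large B would make those columns match even with real uptake, so I cannot reject milk yet.

I need to prevent the sticking, since scrubbing harder mostly loses vesicles. I will put washed EV-beads in half their final buffer volume and give them 5 minutes at room temperature with poly(A) at 25 µg/mL. The rest of the buffer follows, and the mimic goes in last, at 10 ng/µL. If our RT kit uses poly(A) tailing, I must check compatibility first.

Then I can compare 0, 1 and 3 kV/cm fairly, as the stronger pulse may put more in. I cannot assume these settings transfer to milk. I want to see a lower unpulsed signal after blocking, enrichment that climbs with field among identically handled tubes, and loss of that enrichment with detergent plus nuclease. Blocking will only make uptake easier to see; it will not increase it.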